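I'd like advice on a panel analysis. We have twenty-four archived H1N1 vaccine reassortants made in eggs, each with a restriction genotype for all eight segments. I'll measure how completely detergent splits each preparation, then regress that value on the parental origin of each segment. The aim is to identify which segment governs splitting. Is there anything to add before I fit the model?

Add sequences for the preparations you split. A regression inherits the blind spots of its genotypes. Nearly all egg-grown vaccine reassortants have amino acid changes relative to their parents, and occasionally one typed as having a single parent's segment shows both on sequencing. A mutation shared by related stocks could give a convincing coefficient to the wrong segment.

Sequence all eight segments at the tested passage, with your own parental stocks for comparison. Tabulate substitutions, and check the raw traces for both alleles at several distinguishing sites. Known parental blends will tell you how much mixture you could miss. Confirm mixed traces with fresh RNA and a no-template control. For confirmed mixtures, try plaque purification first, then genotype and measure several subclones.

Fit the model to verified clones, grouping those with a common founder. Check the leading segment in independently derived reassortants, looking for mutations shared even between crosses. Name that segment if splitting still follows it. If its origin cannot be separated from a shared mutation, report both as candidates.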